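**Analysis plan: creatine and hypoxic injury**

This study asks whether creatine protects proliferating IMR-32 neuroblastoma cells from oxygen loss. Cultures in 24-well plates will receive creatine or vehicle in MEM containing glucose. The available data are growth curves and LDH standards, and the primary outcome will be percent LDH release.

The primary comparison will use deoxygenated medium retaining 10% fetal calf serum, with matching blanks subtracted. Omitting serum would lower background but could erase the injury, apparently by sparing ATP otherwise consumed in translation. Accordingly, 5 µg/mL cycloheximide is expected to protect, and any creatine benefit will prompt a protein synthesis measurement.

Because this rationale derives from one line and the effect reverses in some non-neuronal tumour lines, a pilot will cross serum presence with oxygen status at 24, 48 and 72 hours. Conditions producing definite, submaximal injury will be fixed before testing.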